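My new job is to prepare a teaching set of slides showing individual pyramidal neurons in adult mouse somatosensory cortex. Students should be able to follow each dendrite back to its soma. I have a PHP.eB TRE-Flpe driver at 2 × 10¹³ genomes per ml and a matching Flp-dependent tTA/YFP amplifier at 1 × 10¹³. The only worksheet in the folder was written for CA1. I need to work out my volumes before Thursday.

The worksheet will probably give me too few cells. Getting virus into a neuron is not enough, because background Flpe has to set off the amplifier, and cell types differ in how readily that happens. CA1 needs only 1:10,000–1:1,000 driver to amplifier, cortex about 1:300, and Purkinje cells about 1:30, which is 30–300 times the hippocampal dose.

So I will aim for 1:300. The ratio is driver titre times volume, divided by its dilution, over amplifier titre times volume. With 1 µl of driver and 3 µl of amplifier, that is (2 ÷ dilution) ÷ 3, so I need a 200-fold dilution. A final 1 µl of twofold-diluted red infection marker leaves the amplifier at 60%.

I cannot assume my stocks behave typically, so I will also make 1:100 and 1:1,000, using roughly 67-fold and 670-fold driver dilutions. Each gets replicate 250 nl injections and three weeks to express. If arbors overlap even away from the centre, I will cut only the driver. Watering down the whole tube would reduce genomes per cell, and activation would fall nonlinearly.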